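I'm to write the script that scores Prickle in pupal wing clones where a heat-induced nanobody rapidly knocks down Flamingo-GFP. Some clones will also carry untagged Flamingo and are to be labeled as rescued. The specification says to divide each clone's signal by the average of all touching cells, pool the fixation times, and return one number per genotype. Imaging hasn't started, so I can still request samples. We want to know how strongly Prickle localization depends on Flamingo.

A quick script could report no effect by dividing one disturbed population by another and averaging away a brief response. Sequestering tagged Dishevelled releases Prickle despite untagged protein. The release spreads distally, with freed Prickle likely relaying it by destabilizing Dishevelled in its own cell. Nulls don't show the release, and after cleavage it is over within an hour. I can't assume Flamingo knockdown either shares or escapes this behavior.

I'll request wings fixed straight after a two-hour, 38°C shock and an hour later, stained for Prickle, Dishevelled and Strabismus. I also need uninduced, heat-only and nanobody-without-target wings.

The script will orient each wing, segment cells, and measure a constant-size cytoplasmic circle that excludes membranes. It will index cells within the clone and outward by row, keeping proximal and distal sides apart. Each position will be averaged per wing, with times kept separate.

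Any partner moving despite untagged Flamingo will cancel the rescued label. I'll normalize to separate control wings by default, and admit internal reference cells only from rows beyond any spread.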